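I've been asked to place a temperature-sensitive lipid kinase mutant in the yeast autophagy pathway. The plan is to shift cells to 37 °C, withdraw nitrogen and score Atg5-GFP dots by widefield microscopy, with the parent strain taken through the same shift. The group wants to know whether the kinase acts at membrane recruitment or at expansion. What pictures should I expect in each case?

Heat stress comes to mind first, but the shifted parent controls for that. What bothers me more is that I'd be seeing binding only when it also produces a local pile-up. An assay that needs two things to happen undercounts the first whenever the second fails. Trout vaccines can look safer than they are for that reason: the standard score depends on abdominal adhesions, and overlooks damage that comes without them.

For me, the dot is the adhesion. Failed recruitment would give a diffuse cell, but Atg5 stranded on many tiny membranes probably would too. The two cases might look identical, and I'd be inclined to pick the earlier one.

I don't know that this happens in our yeast, but in Arabidopsis roots early autophagy proteins can go diffuse without leaving the membrane fraction. So I'll split each culture between imaging and detergent-free lysis. After clearing, I'll spin at 137,000 × g for 20 minutes and blot total, soluble and pellet samples for Atg5 and Atg18, with a marker for each fraction. Atg8 lipidation gets its own 6 M urea gel. I'll propose a recruitment or retention defect only if the pellet loses early proteins while totals hold. If it keeps them and lipidation falls, I'll favour a block after binding.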